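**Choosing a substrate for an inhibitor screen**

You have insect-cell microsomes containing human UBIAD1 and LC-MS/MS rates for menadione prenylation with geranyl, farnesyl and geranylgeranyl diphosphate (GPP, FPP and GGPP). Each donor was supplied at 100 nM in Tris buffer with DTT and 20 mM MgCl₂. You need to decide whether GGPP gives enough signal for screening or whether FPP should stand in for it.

Each of these rates arises from a donor and a buffer acting together. In microsomes, added Mg²⁺ stimulates the GPP and FPP reactions up to 30 mM, whereas MK-4 formation from GGPP is highest with none. Your buffer, although customary for UbiA-family enzymes, could therefore make you reject GGPP needlessly.

**Remedy**

1. Prepare 100 mM Tris-HCl, pH 8.5, with 1 mM DTT.
2. Test each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Use 100 nM donor, 100 nM deuterated menadione and 5 µg protein in 1 mL for three hours at 37 °C.
3. For GGPP, calculate fractional loss as 1 − (rate with added Mg²⁺ / rate without).
4. Judge each donor's signal against mock-infected microsomes at its own optimum. If GGPP is adequate, screen with it, supplementing only if you measured a gain.

**Caution**

Findings vary between laboratories, and purified enzyme given much more GGPP can be stimulated by magnesium. Confirm both the magnesium response and the pH optimum in the preparation you will screen.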